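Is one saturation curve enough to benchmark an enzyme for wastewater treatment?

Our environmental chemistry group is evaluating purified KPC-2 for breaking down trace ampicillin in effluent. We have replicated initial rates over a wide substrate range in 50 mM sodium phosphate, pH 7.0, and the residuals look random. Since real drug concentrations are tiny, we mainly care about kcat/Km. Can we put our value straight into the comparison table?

Best answer: Repeat the curve in 10 mM HEPES plus 150 mM NaCl at pH 7.0. Phosphate blocks KPC-2 competitively (Ki roughly 7 mM), so your buffer can raise Km and depress kcat/Km severalfold without spoiling the residuals.

The size of the effect is less well established for ampicillin than for cephalothin, so check it yourself. Collect curves at 10, 25, 50 and 100 mM of each buffer, keeping pH constant and leveling ionic strength with NaCl. Competition shows as Km growing while kcat stays put. Tabulate the dilute HEPES value with its conditions.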